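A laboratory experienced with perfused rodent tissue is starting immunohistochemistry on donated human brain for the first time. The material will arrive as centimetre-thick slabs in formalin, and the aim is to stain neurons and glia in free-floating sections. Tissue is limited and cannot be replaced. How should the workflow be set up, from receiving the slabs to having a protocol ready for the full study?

Build the workflow around a small pilot on expendable tissue, because fixation time and postmortem delay can affect staining far more than in perfused rodents.

1. On arrival, photograph the slabs and record postmortem delay, time in formalin and pathology. Confirm consent and biosafety requirements, since formalin does not inactivate prions.
2. Once fixed through, transfer the slabs to PBS with 0.05% azide at 4°C.
3. Sink blocks in 15% then 30% sucrose, freeze, and cut 40 to 50 µm serial sections. Store them in cryoprotectant at −20°C.
4. Choose antibodies proven in human tissue fixed as long as yours, starting with NeuN, GFAP, Iba1 and Olig2. For NeuN, try Abcam's mouse ab104224 at 1:5,000, since it can tolerate years in formalin where rabbit ab177487 may fail. Compare no retrieval, citrate pH 6 and Tris-EDTA pH 9 for 30 minutes at 80°C, then try three dilutions.
5. Quench in 1% hydrogen peroxide, block in 5% serum with 0.3% Triton, and incubate in primary for 48 hours at 4°C. Detect with polymer HRP or ABC and DAB. Fluorescence is better for colocalisation, but needs lipofuscin quenching.
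6. Include no-primary controls and an adjacent Nissl series, since NeuN can fail where neurons survive.
7. Long fixation can weaken NeuN, Iba1 and Nissl staining yet strengthen GFAP. These effects and antibody performance vary between labs, so test the shortest and longest fixed cases, checking penetration through the section, and lock the protocol once two runs agree.

For the full study, match groups for fixation time, balance them across batches and include sections from one reference block in every run.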